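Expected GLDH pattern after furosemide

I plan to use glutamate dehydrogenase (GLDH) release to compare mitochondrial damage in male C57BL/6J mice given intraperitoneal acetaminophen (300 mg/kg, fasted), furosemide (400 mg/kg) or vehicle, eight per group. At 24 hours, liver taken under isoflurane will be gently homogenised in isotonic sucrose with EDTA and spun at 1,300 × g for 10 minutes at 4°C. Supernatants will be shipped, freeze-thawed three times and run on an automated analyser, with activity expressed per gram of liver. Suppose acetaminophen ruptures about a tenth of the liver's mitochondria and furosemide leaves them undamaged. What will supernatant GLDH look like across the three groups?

GLDH works as a release marker in serum or plasma because that material is essentially free of cells, so enzyme found there has already left the liver. The assay itself only measures accessible activity. To read it as mitochondrial rupture in a homogenate, you need to remove the intact mitochondria before anything else breaks them open.

Your spin doesn't do that. Ten minutes at 1,300 × g pellets nuclei, unbroken cells and some heavy mitochondria, but leaves much of the mitochondrial population suspended, usually most of it. Gentle homogenisation in isotonic sucrose keeps those organelles intact, and three freeze-thaw cycles then release their matrix GLDH. As a rough illustration, if 70% of intact mitochondria stay in the supernatant, vehicle and furosemide both read 70 units out of a total of 100. Acetaminophen gives 10 already released plus 70% of the remaining 90, or 73. That difference would disappear into variation in homogenisation and recovery.

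Even that small rise assumes the released enzyme stays in the liver. By 24 hours, necrotic cells will have lost some of it to the blood, and congestion and swelling can dilute activity per gram. Furosemide at this dose also causes necrosis, so either drug could lower the reading somewhat, whatever it does to mitochondria.

Expect high, broadly similar GLDH in all three groups, possibly a little lower in injured livers, with no clear acetaminophen-specific rise. You would mainly be measuring mitochondrial content. To measure release, spin the fresh 1,300 × g supernatant again at about 12,000 × g for 15 minutes at 4°C before any freezing. Assay that supernatant and the lysed pellet separately, and report the soluble fraction, using vehicle to establish breakage from handling. Also collect plasma for GLDH and ALT, clearing it at high speed before freezing, since necrotic cells can shed intact mitochondria.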